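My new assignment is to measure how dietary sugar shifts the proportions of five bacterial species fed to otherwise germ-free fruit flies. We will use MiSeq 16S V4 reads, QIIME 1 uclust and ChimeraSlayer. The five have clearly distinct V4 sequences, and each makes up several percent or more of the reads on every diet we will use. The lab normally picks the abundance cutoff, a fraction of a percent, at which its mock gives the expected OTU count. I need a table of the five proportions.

Choosing a cutoff to make the mock count come out right is our habit, and its weakness is that real but scarce members can be thrown away with the spurious OTUs. If I were counting taxa in wild flies, that would concern me. I would filter gently, judge the result on replicate fly libraries, and leave uclust if the mock stayed several times too rich.

What could the cutoff cost me here, though? These flies carry a defined community, and all five members sit far above the threshold on every diet. I am not estimating richness or searching for unknown residents. Nothing that I have been asked to measure is rare enough to be removed, so neither a lower cutoff nor a new pipeline is needed to keep it.

That makes the job straightforward. I'll apply the lab's mock-based cutoff, match the retained OTUs to the five reference sequences, and divide each species' reads by the total for all five in that sample. Then I'll compare the diets using our normal workflow.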